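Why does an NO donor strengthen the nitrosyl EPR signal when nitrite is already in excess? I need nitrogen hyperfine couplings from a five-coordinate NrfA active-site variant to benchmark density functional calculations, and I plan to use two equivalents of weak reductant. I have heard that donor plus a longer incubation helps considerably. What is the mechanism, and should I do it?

The gain is real in at least one variant, where the signal rises two- to threefold to about full occupancy, but its cause is unsettled. The nitrosyl forms slowly and reportedly fades about as quickly when reductant is scarce, probably through NO release and reductant exhaustion. Added NO might favor rebinding or make fresh nitrosyl from ferric heme, and the longer wait may contribute.

Whichever applies, freezing early costs half the signal or more. For your couplings, reduce anaerobically with nitrite for 30 minutes, add 30 equivalents of DEANO, and freeze 60 minutes later.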